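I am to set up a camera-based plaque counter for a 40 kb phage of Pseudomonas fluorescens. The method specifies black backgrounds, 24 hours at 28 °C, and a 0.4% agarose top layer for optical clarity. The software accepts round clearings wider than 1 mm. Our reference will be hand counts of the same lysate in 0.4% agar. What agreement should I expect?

The thing that catches my eye is that a material was picked for one property, clarity, while it also differs in another, strength. If a spot grows by something moving outward through a gel, a stronger gel probably keeps it smaller. Add a minimum size for detection, and smaller turns into fewer.

The camera gets the stronger gel, so I suspect it will read low on two counts: fewer plaques may become visible, and some visible ones may fall below 1 mm. I could spend weeks adjusting the software for a fault that lay in the plates. I can't put a number on it, because the evidence I know of concerns a T5-like phage on E. coli, and mine may respond differently.

Still, I can't treat agarose as just a clearer agar. At the same low percentage it can give plaques half as wide or less, with lower counts. I will start with 0.3% ordinary agar on a 1.5% base, and plate a single dilution series at 0.2%, 0.3% and 0.5%, with the agarose recipe alongside, in duplicate on three days. Ruler photographs and hand counts should show whether agarose costs me plaques, and where softer agar stops adding any. I won't go firmer for easier handling without that evidence, since 0.5–0.75% can undercount severalfold. Then I will fix one overlay on the plateau and compare camera and eye on the very same plates.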